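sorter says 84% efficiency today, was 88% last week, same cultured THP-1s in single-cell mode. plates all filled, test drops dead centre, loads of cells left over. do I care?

No, 84% versus 88% is ordinary variation, and both are fine for single-cell mode. Efficiency is the share of target cells the sorter accepted for sorting, and this mode deliberately rejects any that are too close to another event or poorly positioned in the drop. It then waits for the next one, so the only cost is a few cells, which you have to spare.

If it ever falls far enough to slow the sort, filter and dilute the sample to reduce clumps and event rate. With full plates and centred drops, carry on as planned.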